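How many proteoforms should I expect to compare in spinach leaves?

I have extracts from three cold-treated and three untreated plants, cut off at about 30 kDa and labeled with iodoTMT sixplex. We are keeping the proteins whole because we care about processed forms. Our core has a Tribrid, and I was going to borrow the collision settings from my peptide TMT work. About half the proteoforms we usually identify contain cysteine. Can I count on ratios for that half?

No, having a tag does not guarantee a readable signal. Whole proteins break into useful sequence ions well below the energy that efficiently frees reporters. With peptide-style stepping at 30/40/50% HCD, something like three quarters of your tagged identifications could be missing at least one channel. This is easy to overlook because the remainder can give perfectly sensible ratios.

Ask the core for back-to-back scans of the same precursor, one using CID at 25% for the database search and one using HCD at 80% for quantification. Both values are normalized collision energies. You will identify about 30% fewer proteoforms but should quantify up to roughly twice as many.

For your estimate, multiply the identifications from that method by your cysteine fraction and by a completeness of about 0.6. If you identify 800, that means 800 × 0.5 × 0.6 = 240. Drop incomplete entries and cysteine-free ones, whose reporters suggest co-isolation.

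The 0.6 comes largely from bacterial work, so try one spinach injection and substitute the proportion of cysteine-containing hits that show all six channels.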